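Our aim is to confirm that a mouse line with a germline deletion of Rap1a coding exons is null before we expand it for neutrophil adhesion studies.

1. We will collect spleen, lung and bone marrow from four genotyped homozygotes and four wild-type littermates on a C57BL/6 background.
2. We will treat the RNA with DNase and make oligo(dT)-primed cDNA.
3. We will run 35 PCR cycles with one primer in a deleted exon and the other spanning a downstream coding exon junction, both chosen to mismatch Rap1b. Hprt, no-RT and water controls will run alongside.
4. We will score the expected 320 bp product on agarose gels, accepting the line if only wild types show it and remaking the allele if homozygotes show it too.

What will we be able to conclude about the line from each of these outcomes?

A primer inside a deleted exon cannot amplify anything from a correctly deleted allele, so my question is what else could give 320 bp in a homozygote. Rap1b is unlikely, since both primers mismatch it. Genomic DNA is covered by the DNase and no-RT control, reagent contamination should appear in the water, and Hprt will expose failed cDNA.

The 35 cycles give me more pause. By then the wild-type reaction has probably levelled off, allowing a much rarer or slightly mismatched template to catch up and give a convincing band. A processed copy of Rap1a elsewhere in the genome could be such a template, and I consider that a real risk in the mouse. Because these copies derive from spliced mRNA, they contain the junction your second primer spans and can give a product of the same size. If one is transcribed and polyadenylated, its RNA survives DNase, primes with oligo(dT) and leaves the no-RT lane clean. Every control would pass while a good knockout appeared to fail. Fewer cycles would not settle this, since a well-expressed copy would still amplify.

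I therefore read a band in homozygotes as showing only that some Rap1a-like RNA is present. It could reflect a faulty allele, but the gel cannot tell me which locus made it.

A band in wild types alone is more informative. With four animals and three tissues, I would be confident that transcripts containing that exon are gone. The remaining exons could still make a shortened message that these primers cannot see. If the deletion removes essential nucleotide-binding sequence, I would expect a functional null anyway, because such a compact GTPase has little to spare.

I would run the experiment as outlined and accept the line if only wild types show the band, provided the deletion removes that essential sequence. If homozygotes show it too, sequence their product and compare it with Rap1a and its related genomic copies. Remake the allele only if the distinguishing bases trace it to Rap1a itself.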